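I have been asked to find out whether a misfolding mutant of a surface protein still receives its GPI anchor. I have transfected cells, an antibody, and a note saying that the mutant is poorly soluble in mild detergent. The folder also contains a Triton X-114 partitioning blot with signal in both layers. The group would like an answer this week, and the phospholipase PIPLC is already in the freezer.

Those bands arise because exposed lipid pulls protein into detergent. Aggregates probably hide theirs, so my aqueous band could be anchored too. I will denature unseparated lysate in 3 M guanidine, dilute about sixfold with Triton X-114 buffer, and partition. PIPLC can fail in the remaining 0.5 M, so I must draw off the aqueous layer and dilute the detergent twelvefold before digesting. After repartitioning, detergent signal lost relative to an undigested sample indicates anchoring. The enzyme's guanidine tolerance is poorly defined, so I will also check an endogenous anchored protein.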